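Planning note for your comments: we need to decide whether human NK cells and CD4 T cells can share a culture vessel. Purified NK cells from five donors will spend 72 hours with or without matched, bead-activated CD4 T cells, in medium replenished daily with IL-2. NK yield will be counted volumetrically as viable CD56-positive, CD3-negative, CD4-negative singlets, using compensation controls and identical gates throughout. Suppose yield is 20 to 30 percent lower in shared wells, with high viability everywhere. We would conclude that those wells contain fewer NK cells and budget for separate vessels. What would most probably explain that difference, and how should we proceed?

A lower count could mean either fewer NK cells or fewer NK cells falling inside the gate. Real loss through competition for IL-2 is plausible because activated T cells consume it avidly, but daily replenishment reduces that risk, along with nutrient depletion. High viability argues against extensive killing, although it cannot exclude slower proliferation.

The gate assumes that NK cells remain negative for T cell markers after three days of contact. However, NK cells readily take membrane patches and surface proteins from cells they engage, a process called trogocytosis. Bead activation makes the T cells more adhesive and induces ligands for NK receptors, encouraging those contacts. NK cells could therefore acquire CD4, and possibly some CD3, and activated human NK cells can also express some CD4 themselves. The CD4 exclusion would then remove living NK cells preferentially from shared wells. Compensation and identical gates offer no protection, because the fluorescence comes from antibody that really is bound to those cells.

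The singlet gate could add to the deficit by rejecting NK cells attached to T cells or beads. Volumetric counting would measure the remaining events accurately while missing both groups.

The most probable explanation is thus that NK cells have left the gate, chiefly by becoming CD4 positive. Confidence is moderate, since a real growth difference remains possible, but the result would not yet justify separate vessels. The existing files should be reanalysed without the CD4 exclusion, allowing dim CD3 and inspecting CD56-positive doublets. Because activated T cells can express CD56, identity should then be confirmed in a small repeat with NK cells dye-labelled before mixing. Separate vessels merit a budget only if the deficit persists in that count.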